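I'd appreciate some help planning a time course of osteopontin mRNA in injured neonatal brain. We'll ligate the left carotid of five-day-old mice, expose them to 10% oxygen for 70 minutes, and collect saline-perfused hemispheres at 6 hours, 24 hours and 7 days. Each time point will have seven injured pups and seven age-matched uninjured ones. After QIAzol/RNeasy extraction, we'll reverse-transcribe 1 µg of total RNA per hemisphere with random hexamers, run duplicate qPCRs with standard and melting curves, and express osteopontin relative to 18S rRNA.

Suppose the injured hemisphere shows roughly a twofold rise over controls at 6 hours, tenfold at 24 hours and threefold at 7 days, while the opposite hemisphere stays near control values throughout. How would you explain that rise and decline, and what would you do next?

Everything here is relative to 18S, so I first wondered whether injury could shift the reference. However, ribosomal RNA makes up most of total RNA, and you reverse-transcribe a fixed 1 µg, so 18S per reaction should barely move even when cells die. Faking your peak would take a tenfold fall, about 3.3 cycles, which is implausible with intact RNA and would be obvious in the raw Ct values.

I would read this as a real, transient induction in the injured hemisphere. The likeliest source is activated microglia and macrophages, which switch on osteopontin within hours and gather around dying tissue. Expression then subsides as debris is cleared, with some activation persisting at a week. The opposite hemisphere stays flat because it experiences hypoxia without substantial ischaemia.

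Next, add 48- and 72-hour samples, since 24 hours is only your highest sampled point. Confirm the protein rise by ELISA or blot, and combine in situ hybridisation with Iba1 and GFAP staining to identify the producing cells.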